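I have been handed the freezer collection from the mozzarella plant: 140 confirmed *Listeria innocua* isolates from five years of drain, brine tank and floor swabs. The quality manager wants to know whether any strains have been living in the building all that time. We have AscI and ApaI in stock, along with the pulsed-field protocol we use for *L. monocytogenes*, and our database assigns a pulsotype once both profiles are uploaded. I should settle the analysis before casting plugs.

That database rule worries me. Entire *L. innocua* clones can give good AscI patterns and nothing usable with ApaI, so demanding both could erase our main resident. I will cluster every isolate with an acceptable AscI pattern first. Each ApaI failure gets one repeat from a fresh plug, beside a control known to cut with ApaI. If the control cuts and that plug digests with AscI, a second failure becomes "ApaI non-typeable", which forms part of the pulsotype. Those isolates stay in my persistence count, marked as resting on one enzyme.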